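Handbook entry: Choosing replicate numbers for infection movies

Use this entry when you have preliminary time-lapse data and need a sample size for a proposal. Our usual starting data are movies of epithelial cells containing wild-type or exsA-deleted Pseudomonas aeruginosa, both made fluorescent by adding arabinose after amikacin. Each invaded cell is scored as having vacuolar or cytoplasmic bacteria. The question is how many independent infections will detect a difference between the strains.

1. Postpone the power calculation. Inducing pBAD-GFP can suppress type III secretion and cytoplasmic spread, making wild type look more like the vacuolar mutant and inflating your sample size.
2. Relabel wild type with a type III secretion promoter driving GFP, because this needs no arabinose.
3. Keep induction for the exsA mutant, since it cannot activate that promoter.
4. Repeat the pilot, including wild type under both labels, because no correction factor is established.
5. Calculate replicates from the reporter-versus-mutant difference. Restrict the claim to wild-type bacteria expressing the system, since the reporter misses the others.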